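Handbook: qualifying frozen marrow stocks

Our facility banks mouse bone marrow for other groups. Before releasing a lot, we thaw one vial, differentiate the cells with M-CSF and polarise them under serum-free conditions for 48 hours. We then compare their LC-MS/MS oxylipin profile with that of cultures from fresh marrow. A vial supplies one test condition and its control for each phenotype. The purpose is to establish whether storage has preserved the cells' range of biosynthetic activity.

1. Use the facility's reserved batch of sterile-filtered Staphylococcus aureus-conditioned medium. It generally draws out considerably more cyclooxygenase and 5-, 12- and 15-lipoxygenase products than A23187 (2.5 µM, 15 minutes). Ionophore can leave minor products undetectable even in fresh cultures, concealing storage damage.
2. Validate the batch on fresh cells, because this default has thin support and does not hold in every laboratory. Adjust dose and time if induction or survival is poor.
3. Choose reference marrow of the same sex, since higher female output could distort the comparison.
4. Incubate each well for 3 hours at 37 °C with 15 µL conditioned medium (1%) in 1.5 mL PBS plus 1 mM calcium chloride. Include 1% uninoculated broth wells and a cell-free stimulus blank to reveal background.
5. Quench supernatants in 3 mL ice-cold methanol with deuterated standards, which correct for losses. Precipitate protein at −20 °C for over 2 hours, then centrifuge, acidify and extract on C18.
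6. Check viability, then compare protein-normalised amounts and stimulated-to-broth ratios between frozen and fresh cultures by class, because totals can mask one impaired pathway.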